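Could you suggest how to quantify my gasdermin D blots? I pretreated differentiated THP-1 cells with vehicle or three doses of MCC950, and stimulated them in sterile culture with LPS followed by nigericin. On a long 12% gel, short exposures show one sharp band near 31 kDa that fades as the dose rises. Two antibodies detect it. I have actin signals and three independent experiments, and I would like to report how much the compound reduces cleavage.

Ordinary densitometry will do the job. The identity of a band this size becomes a concern with stimuli such as mycobacterial infection, where THP-1 cells can yield two closely spaced fragments that both react with different antibodies. In that setting, you need an LPS plus nigericin lane to show which one matches the pore-forming fragment. Your stimulus is already LPS plus nigericin, so your vehicle lane is that standard, and it shows a single resolved band shared by the treated lanes.

Use the images you have, choosing an exposure in which neither the fragment nor actin is saturated. Draw equal boxes around the band in each lane, subtract local background, and divide by the corresponding actin signal. Within each experiment, calculate percent reduction as 100 × (1 − treated ratio/vehicle ratio).

Plot all three experiments against dose, with the mean and spread, and describe the result as reduced gasdermin D cleavage. You do not need another gel to assign the band.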